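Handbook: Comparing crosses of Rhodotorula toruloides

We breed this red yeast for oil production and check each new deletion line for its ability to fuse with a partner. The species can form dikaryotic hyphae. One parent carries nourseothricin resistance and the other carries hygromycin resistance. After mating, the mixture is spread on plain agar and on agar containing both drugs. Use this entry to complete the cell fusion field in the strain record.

1. Give the parental nuclei different colors and inspect early fusion products. Both colors within one nucleus indicate early karyogamy. Blocking that step may stall growth, even in a species that makes dikaryons.
2. Cross wild types alongside pairs with one and two mutant parents, because a normal partner may not compensate.
3. Calculate R, the dilution-corrected fraction of double-resistant colonies relative to wild type. Each colony needed to fuse and then grow, so R cannot go straight into the record.
4. Label one parent fluorescently and inspect about 100 tube-joined pairs, trying 24 hours first. Divide the fraction with signal in both cells by the wild-type fraction to get F. This is the essential step, because it requires no outgrowth.
5. Record F as fusion. If pairs form equally often, record R/F as inferred outgrowth.

In Cryptococcus deneoformans, one parent lacking the karyogamy gene KAR5 is enough to lower counts three- to fourfold, although mutant cells fuse normally. That size may not transfer to red yeast, so choose plating amounts from a pilot dilution series.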